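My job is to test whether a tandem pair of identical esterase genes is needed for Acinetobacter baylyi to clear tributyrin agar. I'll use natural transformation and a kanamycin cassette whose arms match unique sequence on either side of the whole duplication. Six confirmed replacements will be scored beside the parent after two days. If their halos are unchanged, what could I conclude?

Repeated genes and an unchanged phenotype make me ask whether I could have missed the copy that counts. When a cassette has alternative landing sites, the recovered clones can overwhelmingly favour one, leaving an active copy untouched and apparently unimportant.

But this construct has no alternative sites. Each arm matches once, outside the repeats, so every confirmed replacement removes both genes together. There is no surviving copy to sustain the halo.

I'll go ahead with the six clones and read the plates in the ordinary way. Parental halos would mean that the pair is dispensable for clearing under these conditions, at the resolution of a plate assay.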